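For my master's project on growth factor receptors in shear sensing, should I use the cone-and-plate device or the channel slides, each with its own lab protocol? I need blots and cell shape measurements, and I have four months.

I'd use the channel slides for both readouts. They image well, need little medium or inhibitor, and are usually quicker to learn, which matters with four months. Avoid doing blots on one device and shape on the other, because differences in flow, coating and especially medium could mean the two datasets describe different biology.

Assuming you're using HUVECs, start with passages 2 to 5 on fibronectin, seeded at about 100,000 cells/cm², and apply flow once they're confluent. Use 12 to 15 dyn/cm² for 24 hours for shape, extending to 48 if needed. For phosphorylation, try 0, 2, 5, 15 and 30 minutes. Include static controls, and equilibrate medium and tubing in the incubator overnight to prevent bubbles.

Check the protocol's medium before starting, since serum, added growth factors and even the base can mask a receptor's contribution. HUVECs can need VEGFR2 to align and elongate in M199 yet manage without it in EBM-2, although shear still phosphorylates it there. Choose one recipe for both readouts, such as M199 with 2% serum from a single lot, switch to it about four hours before flow, and confirm that the monolayer survives a full run. How widely the base matters is uncertain, so before calling a receptor dispensable, compare control and knockdown cells in both at matched serum, shear and donor. Tie-2 knockdown is a useful positive control in either.

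The main drawback of slides is protein yield. A 2.5 cm² channel gives a few tens of micrograms at best, so test this in your first fortnight. Lyse on ice with phosphatase and protease inhibitors, passing the same 100 µl or so through two or three slides. The cone-and-plate is better if you need large immunoprecipitations, if pooled lysates are still too weak, or if it's the only device someone can train you on. In that case, photograph each dish before lysis at a fixed radius, noting the local flow direction.

Spend the first month getting controls to align reliably, the next two on one or two receptors with at least three independent runs each, and the last on repeats and writing. Measure both aspect ratio and angle to flow in at least 100 cells per condition, and treat each run as one replicate.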